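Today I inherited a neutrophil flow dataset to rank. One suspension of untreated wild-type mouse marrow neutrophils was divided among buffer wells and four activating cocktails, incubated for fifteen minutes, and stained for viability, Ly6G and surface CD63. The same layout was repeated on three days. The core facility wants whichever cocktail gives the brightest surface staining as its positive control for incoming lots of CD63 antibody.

Do I need anything beyond these files? If I were ranking inhibitors of granule release, I would need secreted cargo, since CD63 can persist when release stops. I would also need separate baselines, since drugs or deletions can alter resting staining.

Here, though, surface CD63 is itself what the facility wants, and every well started from identical untreated cells. The shared buffer control is valid. I'll gate live neutrophils, subtract that day's buffer median from each cocktail's median, average across days, and recommend the largest consistent increase.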